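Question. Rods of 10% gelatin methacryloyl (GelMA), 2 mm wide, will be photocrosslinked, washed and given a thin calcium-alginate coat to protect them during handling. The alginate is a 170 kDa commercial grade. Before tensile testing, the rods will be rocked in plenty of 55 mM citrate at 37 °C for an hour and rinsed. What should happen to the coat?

Model answer. A sacrificial polymer is being washed away from a permanent gel. Such washes can fail when the polymer must thread through the gel's mesh, which hinders large molecules.

Thus, when GelMA is cured around alginate particles, citrate can remove the calcium yet leave 170 kDa chains inside, probably trapped by their length. Not every laboratory finds this, so embedded particles call for a fluorescence check, and may need alginate shortened by three days at 80 °C.

Trapping requires a network between the alginate and the bath. These rods are cured before coating, so the coat lies outside the network and its freed chains pass straight into the liquid. Exposed calcium alginate dissolves in citrate in roughly 20 minutes. Expect the coat to come off, and use the commercial grade and planned wash unchanged.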